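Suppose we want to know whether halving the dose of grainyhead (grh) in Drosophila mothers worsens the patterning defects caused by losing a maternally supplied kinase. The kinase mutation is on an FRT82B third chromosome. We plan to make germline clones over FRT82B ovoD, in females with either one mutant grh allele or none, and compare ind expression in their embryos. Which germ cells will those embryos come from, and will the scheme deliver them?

Work backward from the egg.

1. Germ cells carrying ovoD cannot complete oogenesis, so every egg comes from a cell that has lost it.
2. In a mutation/ovoD female, FLP recombination yields ovoD-free cells that are homozygous for the mutant arm. Every embryo therefore comes from a kinase-mutant clone.
3. Recombination on 3R leaves the second chromosome alone, so a grh/+ mother makes clones that remain grh/+.
4. All of this requires that the mother reach adulthood.

The fourth condition fails when grh itself is to be made homozygous. The common 2R FRT ovoD chromosome is lethal over grh alleles, which forces a switch to FRT GFP and hand-sorted embryos. Here, however, ovoD is on the third chromosome, and insertions on other chromosomes are not lethal with grh. Whatever is wrong with that 2R chromosome, it never enters these flies.

The standard scheme follows. Build hs-FLP females carrying the FRT82B kinase mutation over FRT82B ovoD, with and without the grh allele, and heat-shock them as larvae. Mate both groups to wild-type males, and stain their embryos for ind without sorting.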